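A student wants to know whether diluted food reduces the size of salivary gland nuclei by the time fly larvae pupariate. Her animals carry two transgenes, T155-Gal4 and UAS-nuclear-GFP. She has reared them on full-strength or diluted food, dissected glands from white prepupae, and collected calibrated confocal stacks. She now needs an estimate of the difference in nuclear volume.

Gal4 activates its target wherever the driver is expressed. When that target is hid, T155 leaves no surviving larvae, probably through killing in vital tissues, and ablation calls for unshocked GawB-derived hsp70-Gal4. Here the target is a harmless marker, and dissection excludes signal from other organs, so T155 is suitable.

Each gland nucleus fills n voxels of volume v, giving a nuclear volume V = nv. Nuclei share an animal, and animals share a vial, so average V within animals and then within vials. Subtract the two diet means, estimating uncertainty from the variation between vials.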